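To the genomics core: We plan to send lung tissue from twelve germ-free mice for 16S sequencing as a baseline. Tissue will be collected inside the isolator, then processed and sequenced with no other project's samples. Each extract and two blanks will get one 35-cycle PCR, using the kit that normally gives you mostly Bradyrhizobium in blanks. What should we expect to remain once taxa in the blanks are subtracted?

Reply: Most people would worry about spillover from bacteria-rich samples, but none will share your processing or your run. What matters more is that subtraction assumes two tubes can catalogue the background of twelve others. That works for material abundant enough to get into everything. Material at about one molecule per reaction or fewer is distributed like raffle prizes, with different tubes winning different items.

Bradyrhizobium should therefore subtract away, while many rarer reagent species will survive. Expect a scattering of taxa that differs from mouse to mouse, probably including familiar skin and mouth bacteria. It could easily be misread as a breach of the isolator, or as evidence that each lung carries its own bacterial DNA.

Being missing from both blanks will not show that any of these came from the tissue. We suggest keeping the contaminant reads and using them as a scale. We would first divide a blank into five PCRs to see whether the same contaminant dominates them. If so, we would discard clusters under 50 reads, take the five most abundant contaminants in each blank, and find the highest of them in each lung. Were that 40% of reads, we would accept taxa above 40%, omit those below 8%, and mark those between as likely only if absent from every blank. Even these stay tentative, since a sporadic contaminant occasionally reaches four-fifths of the dominant one.

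Please allow enough extract for replicate PCRs. If no consistent contaminant emerges, we will need them, and will trust only taxa that repeat and are not explained by the controls.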